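One missed helix is enough to spoil a program's count of how often a protein spans the membrane. I've been reading that predictors with similar overall scores can diverge badly within a single family. The specific failures are unexplained, but similar sequences may keep exposing the same flaw.

What I take away is that a rating describes the test population, and tempts me to assume that mine resembles it.

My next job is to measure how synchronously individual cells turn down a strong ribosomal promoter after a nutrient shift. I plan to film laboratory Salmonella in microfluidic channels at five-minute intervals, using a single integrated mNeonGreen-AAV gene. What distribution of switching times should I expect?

I too am relying on a rating earned elsewhere, and it will bias me toward what worked there. AAV is my predictor, plasmid-borne GFP is its benchmark, and chromosomal mNeonGreen is the untested family. I may get no distribution at all, because cells could start at background and be scored as already off.

The analogy can't choose a tag for me. That takes the particular knowledge that AAV can wipe out a strong single-copy signal, probably because proteases remove the limited protein before it matures, and that mNeonGreen is unusually easy to destabilise.

I'll build ASV first, expecting a half-life of about an hour despite its slow label. Since results across labs are mixed, I'll compare it with untagged and nonfluorescent cells, then check decay after translation arrest and cell-to-cell variability before filming the shift.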